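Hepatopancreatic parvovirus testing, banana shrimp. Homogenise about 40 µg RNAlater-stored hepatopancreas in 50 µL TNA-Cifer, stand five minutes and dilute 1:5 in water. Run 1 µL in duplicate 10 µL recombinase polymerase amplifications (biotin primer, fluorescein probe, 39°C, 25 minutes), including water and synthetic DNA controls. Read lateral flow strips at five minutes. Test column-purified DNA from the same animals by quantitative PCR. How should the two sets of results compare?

Let's imagine that the water strip is blank and the synthetic control is positive, yet a shrimp that is positive by quantitative PCR reads negative. Neither control contains tissue, so we work backwards to the crude extract and ask whether it inhibited the reaction or delivered too little target.

Hepatopancreas is rich in digestive enzymes and amplification inhibitors, and RNAlater adds concentrated salt. But we put 40 µg into 50 µL, dilute fivefold and take 1 µL, so each reaction receives only about 0.16 µg of tissue. Even an equal volume of adhering RNAlater would contribute roughly 0.1 mM salt, which is negligible. The extraction reagent ends up diluted fiftyfold, and recombinase amplification is fairly tolerant of crude material. Inhibition is therefore unlikely, and we can check it by spiking a negative extract with a little synthetic target.

Does that dilution leave us enough virus? We are sampling very roughly a hundred cells' worth of tissue, but this virus replicates in the hepatopancreas and packs infected nuclei with genomes. If we need roughly tens to hundreds of copies per reaction, our limit is around a hundred thousand to a million copies per milligram, assuming efficient release. Established infections should exceed that comfortably. Very light or patchy infections may not, particularly with such a small piece of tissue, whereas the column concentrates DNA for a more sensitive assay.

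So we should expect close agreement on positive and negative calls. Moderately and heavily infected shrimp should give test lines in both duplicates, and PCR-negative shrimp should give only the control line. Any disagreements should cluster among animals with late quantification cycles, appearing as faint lines, split duplicates or negative strips. We should read the strips as present or absent and take viral load from the quantitative PCR.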